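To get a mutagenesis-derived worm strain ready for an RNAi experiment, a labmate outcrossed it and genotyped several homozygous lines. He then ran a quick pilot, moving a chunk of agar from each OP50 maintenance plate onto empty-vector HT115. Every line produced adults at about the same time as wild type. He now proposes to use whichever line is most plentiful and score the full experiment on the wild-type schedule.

Normal growth in such a pilot can come about in two ways. The lines may be sound, or OP50 carried on the chunks may be covering a defect. A lawn with only 1% OP50 can be enough. This matters because a background mutation can be almost invisible on OP50 and crippling on HT115 with no RNAi involved, as is true of the copper-importer mutation in RB2355. Genotyping the intended allele would not reveal it.

He should repeat the pilot with bleached eggs on pure empty-vector HT115, keeping siblings on OP50. It should include every line, the original stock, wild type and an independent allele, preferably a CRISPR deletion in the lab's wild type. For each, he should record time to mid-L4 in three replicates of more than 50 worms, leaving five days or longer.

A line passes if it keeps the intended mutation and behaves like the independent allele. Agreement among his own lines is insufficient, since all could share a linked mutation. How often stocks have this problem is unknown, so the repeat should decide both his line and his scoring time.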